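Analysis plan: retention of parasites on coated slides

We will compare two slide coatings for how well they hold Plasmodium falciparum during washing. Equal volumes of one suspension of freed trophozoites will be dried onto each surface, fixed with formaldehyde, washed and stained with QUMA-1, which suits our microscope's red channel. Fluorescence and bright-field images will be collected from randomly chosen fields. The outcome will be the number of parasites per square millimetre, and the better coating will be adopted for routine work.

The usual analysis treats each fluorescent parasite as one object, and its flaw is that it cannot tell which nucleic acid makes the object glow. That matters when QUMA-1 brightness is read as RNA G-quadruplex abundance. In fixed P. falciparum, much of the staining looks nuclear and is DNase-sensitive, so such a claim requires parallel DNase, RNase and buffer-only slides.

Our outcome, however, is a count. The parasites stain throughout, and each counts once whether its fluorescence depends on DNA, RNA or both. Digestion would add nothing to the comparison of coatings.

We will therefore acquire all images at the same settings and apply one segmentation rule to both surfaces. We will check the outlines against bright-field images for debris, missed cells and touching parasites. Counts will be divided by the area imaged and averaged within each slide, with slides serving as replicates. We will describe the stain simply as dye fluorescence, omit nuclease treatments, and adopt the coating that retains more parasites.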